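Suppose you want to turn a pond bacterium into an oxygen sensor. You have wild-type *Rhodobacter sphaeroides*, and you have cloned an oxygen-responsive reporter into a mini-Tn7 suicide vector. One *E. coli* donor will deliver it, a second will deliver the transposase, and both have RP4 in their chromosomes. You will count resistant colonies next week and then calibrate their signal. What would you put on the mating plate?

Most of you chose those three strains, and you could well get empty plates. Add a fourth, a counterselectable helper carrying pEVS104. Yes, the donors already have transfer genes, but the helper recovers integrants, and we don't know why. For substantially more, first give the recipient a pBBR1 plasmid constitutively expressing tnsABCD, because a brief burst of transposase probably isn't enough. Mate in the transposon, then grow without selection and patch for plasmid loss. The evidence is slim, so compare colonies per viable recipient with and without each change.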